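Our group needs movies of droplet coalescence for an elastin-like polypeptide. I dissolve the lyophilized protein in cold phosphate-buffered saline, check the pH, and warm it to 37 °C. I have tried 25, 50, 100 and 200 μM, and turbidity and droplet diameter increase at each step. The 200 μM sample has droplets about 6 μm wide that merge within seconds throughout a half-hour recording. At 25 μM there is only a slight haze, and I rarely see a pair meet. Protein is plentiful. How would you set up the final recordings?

Concentration sets how much dense phase forms at equilibrium, but whether that material gathers into large droplets depends on their ability to grow and merge. With sticky low-complexity domains dissolved directly into buffer, high concentrations can arrest growth, leaving tiny droplets and deceptively low turbidity. Those samples call for dilution.

Your strongest sample has large droplets that keep merging for half an hour, so that arrest is absent over your range. The usual choice of plenty of protein is right.

1. Work at 200 μM. The equilibrium droplet volume fraction is (C − Csat)/(Cdense − Csat), where C is the total concentration, Csat is the saturation concentration and Cdense is the concentration inside droplets. A larger fraction should give you more contacts to record.
2. Dissolve the powder completely in the cold and confirm the pH as you already do. Keep the salt constant, since it shifts the transition temperature.
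3. Load a passivated chamber and seal it. This limits spreading on the glass and evaporation, both of which would distort the measurements.
4. Warm to 37 °C in the same way each time and let the temperature settle. Begin at a fixed delay and stay within the half hour that you have already checked.
5. Record fast enough to get several frames between first contact and the final sphere. Keep isolated pairs of similar size, and note their diameters and relaxation times.
6. Repeat with independently prepared samples. If overlapping droplets obscure the outlines, drop to 100 μM for a cleaner view.

You can take the slight haze at 25 μM at face value. That sample is nearer saturation and holds less dense phase, so its droplets seldom meet. If you later change the construct, buffer or temperature, take a quick look to confirm that contacts still end in fusion before collecting a full set.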